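Why would a good inhibitor look weak? Certain fungicides block a respiratory enzyme at the site that normally binds quinone, an electron carrier. An assay supplemented with quinone crowds the fungicide out of that site and understates its potency.

Likewise, a mutant of the immune sensor RIG-I that cannot release host RNA yields little immune-stimulating RNA when purified from infected cells, probably because host RNA takes the place of viral RNA. The shared idea is that an abundant rival can fill limited sites.

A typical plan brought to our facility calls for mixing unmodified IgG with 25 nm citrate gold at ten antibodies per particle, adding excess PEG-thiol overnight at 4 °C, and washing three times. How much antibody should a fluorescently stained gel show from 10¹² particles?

Here too, two substances want the same sites, which favours the more plentiful, tighter binder. Gold supplies the sites and thiol is the rival, so the 2.5 µg calculated from input may be far too high.

Be prepared for a blank lane. Even with a head start and room to spare, adsorbed antibody can become undetectable, probably through displacement. Experience varies between labs, so test your preparation beside a tethered version. React IgG with 2.5 equivalents of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate overnight at pH 8.6 and 4 °C before adding gold. Strip both washed preparations with DTT and hot SDS, and bring us unmodified and PEGylated standards. For the tethered sample, plan on half the input, about 1.2 µg.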